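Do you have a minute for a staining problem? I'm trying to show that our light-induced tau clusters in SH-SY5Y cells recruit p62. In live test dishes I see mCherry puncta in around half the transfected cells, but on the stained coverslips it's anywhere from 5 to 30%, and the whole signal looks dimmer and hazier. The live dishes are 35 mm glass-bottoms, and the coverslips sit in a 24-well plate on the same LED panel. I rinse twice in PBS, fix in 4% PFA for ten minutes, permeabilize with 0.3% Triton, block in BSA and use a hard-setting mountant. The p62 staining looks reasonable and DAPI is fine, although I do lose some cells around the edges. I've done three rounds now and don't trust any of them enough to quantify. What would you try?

My first suspect is that the clusters are dissolving between the LED panel and fixation. Light-induced clusters can disperse within minutes, which would explain both the variable counts and the haze. Skip the PBS rinses and add an equal volume of warm 8% methanol-free PFA straight to the medium, keeping the blue light on for a 15-minute fix. That should reduce cell loss too.

The next possibility is that the 24-well plate gets less light, or uneven light, because of its height and well positions. Count puncta live on a few coverslips straight off the panel. If they're already low, adjust the dose, or simply induce and stain in your glass-bottom dishes.

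Triton may also extract poorly fixed tau, while hard-setting mountant can dim mCherry and flatten cells. Try 0.1% Triton for five minutes and a non-setting mountant, adding an anti-RFP antibody if the signal stays weak.

Before another full round, follow one field in a glass-bottom dish live, after PFA, after Triton and in mountant, using identical settings. That will show which step, if any, loses the puncta. When you quantify, include dark controls and put p62 in far-red, with an mCherry-only sample to check bleed-through. I'd leave out the first three rounds, since the surviving clusters may be the most stable ones and could overstate p62 recruitment.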